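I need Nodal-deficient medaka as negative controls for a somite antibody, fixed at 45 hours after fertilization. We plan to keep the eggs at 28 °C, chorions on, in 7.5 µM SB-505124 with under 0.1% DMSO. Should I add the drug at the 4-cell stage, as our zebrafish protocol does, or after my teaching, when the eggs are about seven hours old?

Solvent toxicity is the usual concern with such a long exposure, but your DMSO is too dilute to be a likely problem. I would think harder about the first option's starting time, whose only recommendation is that it suits another animal. Species can share a drug's target without tolerating the drug at the same ages, so a schedule that gives a clean defect in one may simply kill another.

Here the schedule comes from zebrafish, which resemble Nodal mutants after 4-cell dosing. Medaka given SB-505124 before the blastula stage are reported to disintegrate, for unknown reasons. The evidence comes from one strain in one laboratory, but you would risk having nothing to stain.

Take the later option, and let morphology set the exact time. Keep the eggs in inhibitor-free medium until they are blastulae, at stages 10–11 or roughly 6–8 hours, and set aside any that lag. Then add 0.75 µL of 10 mM stock per mL, giving 7.5 µM, and leave it in. Get back before gastrulation, by which time Nodal will have acted. At fixation, expect intact embryos with missing somites, severe nervous system defects and often cyclopia.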